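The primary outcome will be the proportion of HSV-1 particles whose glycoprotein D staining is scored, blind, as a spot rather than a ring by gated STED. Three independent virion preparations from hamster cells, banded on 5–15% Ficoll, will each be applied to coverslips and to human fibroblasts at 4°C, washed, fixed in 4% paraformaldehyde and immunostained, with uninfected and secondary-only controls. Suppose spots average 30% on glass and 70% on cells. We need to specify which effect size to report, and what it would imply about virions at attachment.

Let's start with what the method needs. Ring scoring requires an object well above the resolution limit, and a roughly 200 nm envelope qualifies. Ficoll banding requires virions to sediment apart from capsid-less light particles, and this gradient was established for HSV-1 from hamster cells, so our material fits.

Could leftover light particles still explain the shift? If all were spots and virions stayed near 30%, they would need to make up about 57% of cell-bound particles. From a rough 10% contamination, that takes twelvefold preferential binding. Both carry the attachment glycoproteins, so this is unlikely, and a capsid co-stain could confirm it.

We should also ask whether cells select virions that were already spots. That needs about a fivefold binding advantage. With attachment driven mainly by gC and gB binding heparan sulphate, such a preference is not expected, although fixed snapshots cannot exclude it.

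We would report a 40 percentage point increase in spots, with a confidence interval from the three paired preparation differences, and the 2.3-fold ratio as secondary. It implies that detectable gD is more often focal on cell-bound virions, most plausibly through reorganisation at attachment, before fusion. It is a net population shift, without showing which individual virions changed.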